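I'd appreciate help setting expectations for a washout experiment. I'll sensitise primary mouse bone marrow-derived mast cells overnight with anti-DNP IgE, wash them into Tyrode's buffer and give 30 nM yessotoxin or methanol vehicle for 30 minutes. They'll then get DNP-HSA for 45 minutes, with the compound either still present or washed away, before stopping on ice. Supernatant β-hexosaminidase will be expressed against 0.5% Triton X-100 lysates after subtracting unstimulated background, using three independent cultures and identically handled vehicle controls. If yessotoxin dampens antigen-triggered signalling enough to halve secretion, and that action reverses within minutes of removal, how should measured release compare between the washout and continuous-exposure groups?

Let's write down what we calculate: stimulated supernatant activity minus unstimulated background, divided by total activity in the lysate. We then compare each treated group with its own vehicle control and ask what fails to cancel.

First we have the extra wash. It loses some cells, removes enzyme leaked during pretreatment and may slightly change responsiveness. However, the IgE stays tightly bound to its receptor, lysates from correspondingly handled cells account for cell number, and the washed vehicle group experiences the same handling. Those effects should cancel.

Next, only the continuous-exposure supernatant carries yessotoxin into the enzyme assay, and vehicle cannot correct for direct interference. To mimic the effect, though, it would have to inhibit β-hexosaminidase by tens of percent at 30 nM or less after dilution into substrate. We have no reason to expect such potent inhibition, and that concentration is too low to shift the pH or optical signal.

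Could it kill the cells instead? Yessotoxin can cause apoptosis in some cell types, but that generally develops over many hours to days, and our longest exposure is 75 minutes. We would need to disable a large share of the cells to imitate halved secretion or prevent recovery. Membrane damage would also raise release in compound-treated, unstimulated wells, where we would see it. Substantial killing is unlikely over this interval.

So, with reversal taking minutes, we expect the washout group to return to about 100% of its vehicle control while continuous exposure stays near 50%, a roughly twofold difference. If both vehicle groups gave 30% net release, we would see close to 30% after washout and about 15% with the compound present. Since much of degranulation occurs soon after antigen is added, we should let those few minutes of recovery pass during washing and rewarming, with the same timing in all groups.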